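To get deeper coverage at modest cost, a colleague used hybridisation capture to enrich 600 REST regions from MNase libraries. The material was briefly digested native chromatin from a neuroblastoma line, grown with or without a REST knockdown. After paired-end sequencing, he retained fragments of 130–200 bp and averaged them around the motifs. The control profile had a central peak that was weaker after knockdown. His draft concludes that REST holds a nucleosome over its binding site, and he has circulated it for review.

Bound REST sites can yield almost nucleosome-length DNA, about 122–137 bp and sometimes longer, when unfixed chromatin is lightly digested. Capture does nothing to distinguish these fragments from nucleosomal ones. The draft's central nucleosome may therefore be the REST complex itself, and the analysis should be repeated.

The essential revision is to divide the reads by length. Assign 122–137 bp to the central signal and 162–188 bp to flanking nucleosomes, many of which still carry linker after a brief digest. Withhold 138–161 bp from the flanking profile, although it includes the textbook 147 bp.

Next, test those boundaries. They rest on a single protocol and cell line, and laboratories disagree about what such sites yield. Using the control, graph fragment length against the distance from midpoint to motif. Raise the nucleosome minimum until it clears the central cluster but preserves its neighbours. An overall size histogram lacks the positional information needed for this.

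After confirming that the samples were digested similarly, apply one pair of windows to all of them. Tally each class's midpoints per 10 bp, smooth over three bins, and divide by the average across the plotted interval, staying within the captured region. Present the curves as positioning, since this scaling removes absolute occupancy.

The control should now show short fragments on the motif and long fragments in arrays around a gap. Avoid calling that gap nucleosome-free, because the filter could conceal fragile nucleosomes. Then cluster regions by control central signal and display both classes for the same clusters after knockdown, in case only some respond.

Finally, obtain REST ChIP from both cultures and H3 ChIP at light and heavier digestion. Central H3 that diminishes in the heavier digest would point to a fragile nucleosome. Surviving arrays would not prove that REST remains. Until these checks are done, the draft should describe a reduced central signal of undetermined identity.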